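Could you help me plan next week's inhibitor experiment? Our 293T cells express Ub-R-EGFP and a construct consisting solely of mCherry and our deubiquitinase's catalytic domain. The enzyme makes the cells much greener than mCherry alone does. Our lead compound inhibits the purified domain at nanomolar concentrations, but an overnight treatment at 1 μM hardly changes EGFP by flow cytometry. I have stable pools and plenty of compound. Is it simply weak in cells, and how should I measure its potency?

Weak cellular activity is the sensible reading. I would hesitate if your enzyme were held on the reporter by a tight nanobody such as vhhGFP4. Such fusions can preserve EGFP without catalysis, hiding inhibition until an interface mutation such as R35Q loosens their grip. Your construct contains no binder and already rescues the reporter well, so keep it and run an ordinary dose response.

1. Treat the pools for 16–24 hours with a threefold dilution series, starting as high as solubility and viability allow. Match the solvent across wells.
2. Include vehicle-treated cells and the mCherry-only control, and use the same gates throughout.
3. Divide mean EGFP by the vehicle value and fit a four-parameter logistic curve. If inhibition never reaches halfway, report the IC50 as above your highest concentration.
4. Check any decrease against a second deubiquitinase to catch nonspecific effects.

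Compounds can be hundreds of times less potent in cells than against purified protein, so little response at 1 μM is plausible. If the curve stays flat, investigate permeability, efflux and compound stability.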